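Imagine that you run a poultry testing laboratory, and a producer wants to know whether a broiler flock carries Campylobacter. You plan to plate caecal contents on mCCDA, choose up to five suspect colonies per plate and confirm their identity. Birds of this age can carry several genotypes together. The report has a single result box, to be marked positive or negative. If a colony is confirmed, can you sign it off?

You may be uneasy about using so few colonies, so let us recall when they mislead. In a mixed caecal sample, even dozens of picks can give a single type while other abundant types are growing on that very plate. The type you pick may be a minority in the bird. If the producer wanted the dominant genotype, or wanted to know whether colonisation was mixed, you would deep-sequence a typing marker straight from the caecal contents.

Now look at the result box. It asks whether Campylobacter is there. With your usual controls in order, one confirmed colony establishes that it is. Suppose that colony belongs to the third most common genotype. The flock is positive. Suppose there are four other genotypes that your loop never touches. The flock is still positive. Nothing you could learn about their proportions would alter the answer, so extra sequencing would only add cost and delay.

Confirm the colonies by your routine procedure, and as soon as one is confirmed, report the flock as Campylobacter-positive.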